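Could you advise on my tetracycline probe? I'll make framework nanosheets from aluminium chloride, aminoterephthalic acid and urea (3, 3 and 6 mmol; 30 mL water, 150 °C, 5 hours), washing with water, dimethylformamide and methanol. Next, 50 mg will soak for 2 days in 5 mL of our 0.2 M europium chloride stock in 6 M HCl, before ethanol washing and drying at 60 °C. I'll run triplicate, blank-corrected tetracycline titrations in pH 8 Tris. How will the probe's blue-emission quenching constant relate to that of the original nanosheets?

These sheets are held together by aluminium–carboxylate bonds, and their blue emission comes from the linker. Would they survive the soak? Europium chloride alone should be tolerable, but your stock supplies 30 mmol of HCl against roughly 0.2 mmol of framework aluminium. Two days in that will protonate the linkers and dismantle the framework. Any solid left after washing will probably be aminoterephthalic acid or its hydrochloride, with little europium.

That residue could still glow blue and be quenched in Tris, but its constant would have no meaningful relation to the original's, because you won't have doped nanosheets. Use europium chloride hexahydrate in water or ethanol instead, and confirm the structure by powder diffraction before titrating.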